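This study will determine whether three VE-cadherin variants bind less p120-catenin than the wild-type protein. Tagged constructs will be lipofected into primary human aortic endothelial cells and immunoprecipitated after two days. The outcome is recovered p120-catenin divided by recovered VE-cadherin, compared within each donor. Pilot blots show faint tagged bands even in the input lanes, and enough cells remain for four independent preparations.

Binding ratios require measurable bait, and increasing plasmid is unreliable because innate DNA sensing appears to restrict expression. All groups, including empty vector, will therefore receive only 2.5 µg DNA per million cells, with the TBK1/IKKε inhibitor MRT67307 added to 5 µM immediately beforehand in complete medium. Complexes will be removed at 4 hours and **the inhibitor replenished until 24 hours**, as shorter exposure is ineffective. Lysis will follow a drug-free day. We anticipate four- to fivefold more bait and will verify this against inhibitor-free transfections before analyzing binding.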